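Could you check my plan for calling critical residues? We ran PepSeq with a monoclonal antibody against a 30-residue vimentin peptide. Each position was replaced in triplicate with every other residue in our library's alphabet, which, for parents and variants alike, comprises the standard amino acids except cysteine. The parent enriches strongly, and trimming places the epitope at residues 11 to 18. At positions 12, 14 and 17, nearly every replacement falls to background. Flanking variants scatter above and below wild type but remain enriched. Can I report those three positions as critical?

In PepSeq, introducing a lone cysteine tends to lower enrichment even far from the epitope, so such a variant can suggest a contact where none exists. That concern arises when a scan adds cysteine to a parent that lacks it. Your alphabet contains no cysteine, so there is no penalty to estimate, and your straightforward reading is right.

Go ahead as planned. Average the triplicate Z scores for each variant, then count the replacements that abolish binding at each position. With a strongly enriched parent, a mean Z below 5 is a workable cutoff. Call a position critical when most replacements fall below it, and state that you tested 18 per position.

Positions 12, 14 and 17 lose binding with nearly every replacement, and all lie within the trimmed epitope, so report them as critical. The scatter in the flanks is the ordinary effect of sequence context and does not weaken those calls. You would need an independent measurement, such as surface plasmon resonance, only if you also wanted to state changes in affinity.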